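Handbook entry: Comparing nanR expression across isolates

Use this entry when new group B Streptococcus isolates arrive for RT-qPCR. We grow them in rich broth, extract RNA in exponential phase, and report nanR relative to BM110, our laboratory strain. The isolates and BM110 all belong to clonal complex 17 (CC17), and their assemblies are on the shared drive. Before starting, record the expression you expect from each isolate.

A quick prediction of "same as BM110" would be too low for most isolates. About 91% of CC17 isolates carry SagCOH1II, a restriction-modification system that blocks transformation and raises nanR transcription by methylating DNA just upstream. BM110 lacks it, so it transforms easily and expresses nanR like a deletion mutant.

1. Search each assembly for intact SagCOH1II genes, because clonality describes only the core genome.
2. Digest genomic DNA with an enzyme blocked by this methylation, because gene presence does not prove activity. Carrier DNA should resist cutting.
3. Predict higher nanR in carriers, about nine isolates in ten, because their upstream site is methylated.
4. Run a cDNA dilution series on one carrier and BM110, because dilutions depend on the size of the difference.
5. Include both controls in every run, and compare normalized expression by carriage, with isolates as replicates. Noncarriers should resemble BM110, so seek another cause if they do not.

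Evidence from natural CC17 noncarriers is thin, which makes that last check worthwhile. Do not extend the prediction to other genes.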